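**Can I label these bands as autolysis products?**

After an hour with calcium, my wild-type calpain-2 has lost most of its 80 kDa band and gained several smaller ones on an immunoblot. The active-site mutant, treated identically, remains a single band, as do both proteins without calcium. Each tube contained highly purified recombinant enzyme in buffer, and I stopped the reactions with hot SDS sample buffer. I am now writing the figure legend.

**Best answer**

A hasty legend can credit autolysis with cuts made by other enzymes, which an active-site mutation leaves untouched. That matters in cells, especially with a splice variant in an unfamiliar host, where wild type and mutant may fragment alike.

Your tubes contain purified enzyme, so there are no cellular proteases to share the work, and the intact mutant agrees with that. Go ahead and label the bands as products of calcium-dependent autolysis, showing the mutant and calcium-free lanes beside them.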